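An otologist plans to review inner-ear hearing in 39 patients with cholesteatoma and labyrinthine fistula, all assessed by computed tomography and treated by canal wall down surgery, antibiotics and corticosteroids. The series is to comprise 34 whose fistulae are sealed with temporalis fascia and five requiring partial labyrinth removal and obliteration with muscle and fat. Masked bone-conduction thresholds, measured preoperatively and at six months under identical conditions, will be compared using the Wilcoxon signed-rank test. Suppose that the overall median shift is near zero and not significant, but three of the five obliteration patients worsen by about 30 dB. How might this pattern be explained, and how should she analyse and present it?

I see no contradiction between these two findings. Three patients are only about 8% of the series, so they barely move the median. The signed-rank test gives them high ranks but no extra credit for the size of their losses, and small changes in both directions among the others can easily leave it non-significant.

Why would the losses cluster? Opening and removing part of the labyrinth can injure the cochlea, but these patients presumably needed that operation because their disease was deeper or more extensive. I can't separate surgical injury from disease severity here, because the severity determined the procedure.

I wonder whether six months is too early. To change the reading, those ears would have to recover most of 30 dB, or many sealed ears would have to deteriorate later. Temporary postoperative shifts generally settle over weeks to a few months, so substantial recovery is unlikely, and late loss from recurrent disease is a separate outcome. I also consider middle-ear mechanics, which can alter bone conduction without cochlear damage. That effect is usually around 5 to 15 dB, greatest near 2 kHz, and is too small to explain a broad 30 dB decline.

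I would read this as stable hearing in most patients, with real, probably lasting loss in a minority concentrated among those needing obliteration. She should retain the overall Wilcoxon result, with the median shift and its confidence interval, without treating non-significance as proof of safety. Alongside it, I would plot every patient's preoperative and postoperative thresholds by procedure, and count those improved, unchanged or worse using a stated cutoff such as 10 dB. The five obliteration cases deserve individual descriptions, including fistula site, extent and baseline hearing. Three of five has an exact 95% interval of roughly 15 to 95%, and no two-sided exact signed-rank test on five pairs can reach 0.05, so she should present that subgroup descriptively, without claiming that obliteration caused the losses.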